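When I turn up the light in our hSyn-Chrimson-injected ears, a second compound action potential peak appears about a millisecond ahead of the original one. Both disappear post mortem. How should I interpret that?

My best bet is that the new, early peak is direct firing of spiral ganglion neurons, and the original arises by a slower route. A millisecond is about right for a synapse, and stronger drive to a single population would normally slide one peak earlier. Loss post mortem argues against a photoelectric artefact, but doesn't prove that both peaks depend on Chrimson.

If these ears can hear, I'd first suspect that the later peak is driven through hair cells, either by off-target Chrimson expression or by sound generated by the light pulse. Despite being a neuronal promoter, hSyn can drive expression in most inner hair cells with AAV-PHP.S in gerbils, though other capsids and species may differ. Next is two neuronal populations or spike initiation sites, with brighter light reaching somata or central axons as well as peripheral processes. The later peak could also be a cochlear nucleus response, visible before the nerve volley is synchronous enough to detect.

Start with the latencies you already have. Direct responses usually arrive around 1 to 1.5 ms after light onset, so peaks near 1 and 2 ms fit this picture. An early peak well under 0.5 ms is more likely a summed photocurrent or hair cell potential, especially if it widens with pulse duration.

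The most useful experiment is an intensity series before and after blocking the hair cell synapse with CNQX or NBQX at the round window, using loss of the click response to confirm the block. If only the late peak goes, it was driven by hair cells. If both survive, or the ears are already thoroughly deafened, move the electrode towards the brainstem, where a central component should grow relative to the nerve response. Finish with TTX, which removes spikes but spares photocurrent.

Should hair cells be implicated, look for the reporter in them. Use roughly 220 µm sections cut perpendicular to the modiolus, which show rows of hair cells with their neurons, since thin mid-modiolar sections catch too few to rule out expression. Also test an uninjected hearing ear, where a response would point to an optoacoustic effect. Meanwhile, measure the peaks separately, because automatic peak picking can jump between them and create a false latency shift.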